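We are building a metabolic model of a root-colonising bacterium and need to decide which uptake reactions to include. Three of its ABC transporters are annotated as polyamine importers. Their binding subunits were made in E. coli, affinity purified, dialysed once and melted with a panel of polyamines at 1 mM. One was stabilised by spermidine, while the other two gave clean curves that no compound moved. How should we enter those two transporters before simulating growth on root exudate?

The two unresponsive proteins came from a host rich in polyamines and were dialysed only once. Their model entries depend on whether their sites were empty, so consider what purification removes.

In the host, protein P binds ligand L, with KD = [P][L]/[PL]. The complex can travel through the column intact.

Only free ligand crosses a dialysis membrane. Since [PL]/[L] = [P]/KD, the fraction able to leave is

f = [L]/([L] + [PL]) = KD/(KD + [P]).

Suppose KD is 0.2 µM and 40 µM protein is half occupied. Then [P] is 20 µM and f is about 0.01, making removal a hundred times slower. As more sites empty, recapture increases.

A melt with added compound therefore may be compared against a reference that is already liganded. Equilibrium theory still predicts extra stabilisation from excess ligand, but here calculation is an unsafe guide. In practice, a true ligand at millimolar concentration can give no shift before exhaustive dialysis and roughly 10 °C afterwards.

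The procedure follows from this.

1. Dialyse both proteins through about four buffer changes with strong agitation.
2. Retest the original polyamines at 1–2 mM with 20–40 µM protein.
3. If they remain flat, unfold in 6 M guanidine hydrochloride, refold through two dialyses and filter. Verify cooperative melting and screen again before trying other classes.
4. Confirm shifts of about 2 °C or more by titration calorimetry, including related compounds, since shift size ranks affinity poorly.
5. Expect one ligand per protein. If the fitted stoichiometry is much lower, strip further and see whether it rises.

Carryover is inferred from a few proteins, and its frequency is unknown. Mass spectrometry can test yours directly. Meanwhile, mark both transporters as unresolved, because deleting their reactions could build a purification artefact into your growth predictions.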